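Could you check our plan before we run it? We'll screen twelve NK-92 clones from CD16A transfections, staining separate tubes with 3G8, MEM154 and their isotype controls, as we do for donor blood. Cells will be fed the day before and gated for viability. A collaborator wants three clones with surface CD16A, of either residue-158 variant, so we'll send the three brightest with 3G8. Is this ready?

You are moving a panel from brightly staining cells to dimmer ones, and such moves can turn a modest positive into an apparent negative. That matters whenever a decision depends on the missing signal. With NK-92 transfectants, MEM154 can stain the V variant faintly, probably because they have much less receptor than primary NK cells, so weak staining cannot establish F.

That may well happen in your tubes, but your collaborator will take either variant, and your selection depends on 3G8, which detects both. No MEM154 result could change which clones qualify. Go ahead as written, confirm that the three stand clearly above their isotype control, and send them as CD16A-positive.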